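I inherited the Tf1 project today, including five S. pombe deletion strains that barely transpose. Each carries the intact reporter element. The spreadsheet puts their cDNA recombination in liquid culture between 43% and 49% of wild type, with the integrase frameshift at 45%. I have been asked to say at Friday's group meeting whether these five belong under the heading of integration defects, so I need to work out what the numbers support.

I can't call these integration-specific. Integrase protein boosts recombination even without catalysis, and my strains should still make it, whereas the frameshift doesn't. A pure integration block should leave about two-thirds of wild type, so mine look roughly a third short. I'll run several active-site mutants alongside them, confirm that those make stable protein and cannot integrate, and divide each strain's value by their mean. My cutoff will sit just below that mean, according to the scatter. Anything lower suggests trouble earlier or in recombination itself, though integration might suffer too.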